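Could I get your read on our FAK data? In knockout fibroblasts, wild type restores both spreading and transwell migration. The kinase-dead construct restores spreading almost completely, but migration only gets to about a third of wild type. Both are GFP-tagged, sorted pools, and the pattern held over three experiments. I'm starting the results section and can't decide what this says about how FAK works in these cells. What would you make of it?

Your data suggest that FAK supports spreading largely as a scaffold, provided the mutant is fully inactive, while efficient migration needs its kinase activity, plausibly for adhesion turnover. You could write, "Kinase-dead FAK restored spreading almost completely but supported migration at only about one third of the wild-type level, indicating that these processes differ in their dependence on catalytic activity."

- Show the knockout baseline, because that third only counts as partial rescue if it exceeds it.
- Confirm comparable expression and adhesion localization, since sorted pools can drift.
- Blot pY397, since other kinases can phosphorylate it on kinase-dead FAK and allow Src recruitment.
- Unless your allele is already verified as inactive, assay its activity before claiming scaffolding. Some kinase-dead mutants retain a little, which might suffice for spreading but not migration.

Save adhesion turnover for the discussion unless you've imaged it. If you add one experiment, treat the wild-type rescue with 1 µM PF-573228, which should reproduce the split.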